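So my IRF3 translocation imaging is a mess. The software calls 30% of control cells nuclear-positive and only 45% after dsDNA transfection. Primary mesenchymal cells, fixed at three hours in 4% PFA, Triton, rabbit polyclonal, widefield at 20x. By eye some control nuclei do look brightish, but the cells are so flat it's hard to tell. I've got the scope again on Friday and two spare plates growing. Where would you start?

I'd start with the scoring. In flat cells the nucleus is the thickest part, so widefield makes even cytoplasmic IRF3 look nuclear. Reanalyse your images as background-subtracted nuclear to perinuclear ring ratios, using slightly shrunken DAPI masks. A distinct high population after dsDNA means translocation worked.

If they still overlap:

- Transfection may be poor. On one plate, compare untreated, reagent alone and labelled dsDNA (1 µg/ml) at two, four and six hours. Add 2'3'-cGAMP with digitonin or a few micromolar diABZI for two hours as a positive control.
- The polyclonal may stain nuclei nonspecifically. Compare a validated monoclonal and secondary alone.

On Friday, use 40x or confocal, with the threshold at the controls' 95th percentile. Keep plate two for a phospho-IRF3 Ser386 blot if imaging stays ambiguous.

If controls really are activated and you use human platelet lysate, compare cells passaged two or three times in FBS. Lysate can activate IRF3 in glioblastoma cells, though yours may differ.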